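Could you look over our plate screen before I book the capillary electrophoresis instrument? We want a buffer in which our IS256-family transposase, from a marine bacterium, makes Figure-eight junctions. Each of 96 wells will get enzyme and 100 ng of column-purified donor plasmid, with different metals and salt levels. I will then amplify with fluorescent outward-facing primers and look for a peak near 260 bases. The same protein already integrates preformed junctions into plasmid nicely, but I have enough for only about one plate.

Spend a few wells on donor topology first. Your plasmid is largely supercoiled, which could leave the whole plate blank despite active protein. Good integration does not settle this, because end joining can prefer the opposite topology.

Cut the donor at a single backbone site, away from the ends and their flanks, before enzyme goes in. Test 100 ng of it against 100 ng uncut, linearizing the latter only after stopping the reaction. This preference is not established across the family, so check those peaks. Unless they favor uncut donor, screen your buffers on linear DNA.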